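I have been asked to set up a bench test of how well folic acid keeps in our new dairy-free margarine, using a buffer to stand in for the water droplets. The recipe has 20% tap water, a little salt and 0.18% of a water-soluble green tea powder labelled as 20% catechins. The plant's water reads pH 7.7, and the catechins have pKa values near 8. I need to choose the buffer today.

I should dissolve our actual powder in plant water at 9 g/L (0.18% divided by 0.20) and measure the pH before choosing a buffer. The catechins suggest pH 6 to 7, but four fifths of this powder is something else, possibly including acid added to stabilise them. The droplets could be near pH 4.3, where folic acid is less soluble and less stable, so a neutral buffer could flatter its shelf life. That estimate rests on one product. I will confirm it on water separated from our margarine and match that reading.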